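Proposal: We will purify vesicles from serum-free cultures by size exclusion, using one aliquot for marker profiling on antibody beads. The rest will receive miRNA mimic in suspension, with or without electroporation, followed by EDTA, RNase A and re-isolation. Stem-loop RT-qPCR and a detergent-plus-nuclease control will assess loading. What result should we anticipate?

Review: Contamination by serum vesicles is the usual objection, but your medium excludes it.

I paused at the beads, because a support exposed to a dilute molecule can accumulate it and carry it into the assay. When vesicles are pulsed on antibody beads, adsorbed mimic outlasts RNase and masks loading unless the beads are first blocked with poly(A). That requires contact between beads and cargo. Your beads see only the profiling aliquot, which receives no mimic.

Go ahead with direct addition, and use no carrier RNA, which can lower measured loading in free vesicles. If loading succeeds, expect more mimic in pulsed than in unpulsed samples, with no bead background compressing the difference. Your planned detergent control should remove that extra signal if it is enclosed.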